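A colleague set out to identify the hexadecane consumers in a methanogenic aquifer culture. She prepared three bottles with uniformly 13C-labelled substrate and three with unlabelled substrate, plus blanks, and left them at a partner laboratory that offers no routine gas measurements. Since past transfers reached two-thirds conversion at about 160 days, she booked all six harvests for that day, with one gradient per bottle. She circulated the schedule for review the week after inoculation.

Heavy DNA accumulates only as cells grow on the labelled carbon, so a gradient reflects how far degradation has progressed in that bottle. On fully labelled hexadecane, progress can fall one or two months behind. Neither a dependable history on ordinary substrate nor the smallness of carbon isotope effects rules this out. On day 160, she could be comparing scarcely labelled cultures with much more advanced controls.

Since she cannot monitor them, she should rebook. The controls should come down at 0.9, 1 and 1.15 times the usual duration, on days 144, 160 and 184. The labelled bottles should come down at 1.05, 1.4 and 1.7 times, on days 168, 224 and 272. This sacrifices same-day triplicates but covers both a long delay and none. The spacing is a judgement from thin evidence, which her own timings should refine.

At each harvest, she should measure methane, subtract the blank and divide by the theoretical 12.25 moles per mole of hexadecane. She should then assess heavy-fraction enrichment between bottles of similar conversion, remembering that cross-feeding can blur the result in exhausted bottles.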